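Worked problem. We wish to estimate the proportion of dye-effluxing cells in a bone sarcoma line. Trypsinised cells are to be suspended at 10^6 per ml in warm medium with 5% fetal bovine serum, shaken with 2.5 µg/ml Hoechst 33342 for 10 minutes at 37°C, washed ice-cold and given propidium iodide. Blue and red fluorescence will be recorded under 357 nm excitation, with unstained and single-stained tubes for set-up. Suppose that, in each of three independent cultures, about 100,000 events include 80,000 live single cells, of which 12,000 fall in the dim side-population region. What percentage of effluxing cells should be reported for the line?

The arithmetic gives 12,000 out of 80,000 live single cells, or 15%. Whether these are effluxing cells depends on why they are dim when staining stops.

A freshly trypsinised cell entering the warm dye starts with an unstained nucleus. Over the first few minutes, Hoechst crosses its membrane and begins to occupy abundant DNA binding sites. At ten minutes it is still loading, and its brightness depends heavily on its size, membrane permeability and DNA content. Only with longer incubation, conventionally about 90 minutes, does a cell without pumps approach a bright plateau while a pumping cell remains dim. Here the ice-cold wash removes the dye supply and largely halts transport partway through loading. A slow-loading cell therefore reaches the laser looking much like a pumping one. Propidium iodide cannot distinguish them, because both have intact membranes.

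This effect could account for most of the result. If just one ordinary cell in ten lagged into the dim region, that would supply roughly two thirds of the gated events, and such a lag is entirely plausible so early in uptake. Shaking evens out the dye supply but cannot remove differences between cells. Three cultures would reproduce the same timing artefact, and the unstained and single-stained tubes say nothing about transporter dependence.

No percentage of effluxing cells should be reported from these data. The 15% describes cells that are Hoechst-dim after ten minutes, and it probably overstates the true side population substantially. Staining should be repeated for about 90 minutes at 37°C, with a 60 to 120 minute time course to confirm a plateau, alongside matched tubes containing verapamil or an ABCG2 inhibitor such as Ko143. The reportable figure is the proportion of live single cells in the dim tail that disappears with inhibition.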